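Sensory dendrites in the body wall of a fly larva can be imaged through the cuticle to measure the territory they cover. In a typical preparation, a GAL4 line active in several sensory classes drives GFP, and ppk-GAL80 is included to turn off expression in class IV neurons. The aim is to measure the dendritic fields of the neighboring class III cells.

Treat every class in the parent GAL4 pattern as potentially labeled until counterstaining shows its somata without GFP. An entire class can escape repression despite expressing the gene whose promoter drives GAL80, so trusting the genotype could add class IV dendrites to a class III field.

Identify the fluorescent somata in each segment and trace the unwanted cells first, following their known branching patterns. Count the remaining dendrites provisionally as class III, leaving indistinguishable overlaps unassigned. Then confirm the field boundaries using an independent, narrower driver whose specificity you have also inspected.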